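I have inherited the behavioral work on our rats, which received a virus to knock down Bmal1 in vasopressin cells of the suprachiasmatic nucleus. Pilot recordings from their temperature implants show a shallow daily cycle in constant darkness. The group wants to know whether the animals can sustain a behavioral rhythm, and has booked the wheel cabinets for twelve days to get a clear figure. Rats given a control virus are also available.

Twelve days is the first thing I need to change. Mice missing Bmal1 in these cells usually stay weakly rhythmic under motion sensors, yet most lose their running rhythm some 10–20 days into darkness. If rats behave similarly, our booking could end just before the pattern dissolves. I cannot count on wheels to improve the figure.

I will ask for four weeks and leave the implants logging, with some rats housed without wheels. For each rat I will compute chi-square periodograms on days 1–10 and 19–28, inspect the actogram, and tabulate the proportion rhythmic in each interval. Controls must pass on ten days of data, and knockdown rats must run enough to be scored.

If only running deteriorates, I will suspect that output. If temperature also deteriorates, but only in wheel cages, I will suspect wheel access. Deterioration under both housing conditions would point to prolonged darkness.

Even in mice, labs disagree and wheels are not a proven cause. These recordings will have to tell me whether any of it applies to rats.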